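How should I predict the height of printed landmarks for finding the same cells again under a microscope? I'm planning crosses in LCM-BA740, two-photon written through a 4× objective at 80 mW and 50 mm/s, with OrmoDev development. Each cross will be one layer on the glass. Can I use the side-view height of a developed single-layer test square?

That height comes from one pass being exposed at the glass and then developed, which is exactly how your crosses will be made. The reading misleads when it is used to space the layers of a tall part: it is about five times the usable spacing at your settings, and the stack develops short, deformed or missing. Your crosses have only one layer, so there is no spacing to choose. Print the square with the same exposure and focus position as the crosses, develop it identically and use its measured height directly.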